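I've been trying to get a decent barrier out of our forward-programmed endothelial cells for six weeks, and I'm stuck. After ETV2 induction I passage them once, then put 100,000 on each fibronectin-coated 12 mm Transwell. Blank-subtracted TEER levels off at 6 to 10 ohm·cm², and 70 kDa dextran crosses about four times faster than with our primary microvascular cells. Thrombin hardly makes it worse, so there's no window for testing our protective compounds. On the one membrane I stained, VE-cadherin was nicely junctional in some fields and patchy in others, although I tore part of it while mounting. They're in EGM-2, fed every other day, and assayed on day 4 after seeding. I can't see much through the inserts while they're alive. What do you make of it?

My best bet is that the monolayer has gaps. A few bare patches can dominate both TEER and dextran flux, leaving thrombin little to open, though your torn membrane can't prove it. Ordinary endothelium often reaches only 10 to 30 ohm·cm², so judge progress mainly by dextran.

First, find out what the patchy areas are. Fix intact inserts on days 1 and 4 alongside your primary cells, stain for VE-cadherin, ERG, actin and nuclei, and only then cut out the membranes. Scan them edge to edge. Calcein AM on a spare insert will also show coverage in live cells.

Bare areas on day 1 mean poor attachment. Try 200,000 cells per insert on collagen IV plus fibronectin, at about 100 and 50 µg/mL. Holes that appear only by day 4 suggest death or detachment, so feed daily and gently, and assay on day 2 or 3.

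Patches of ERG-negative cells point to the next likeliest cause, incompletely programmed cells interrupting the sheet. Enrich with CD144 beads before seeding, aiming for over 95%. If purity is low and you induce with dox alone, also try inducing near-confluent cells in plain DMEM/F12, since insulin-containing media such as Advanced DMEM/F12 can leave more cells unconverted. Plate extra wells, as cell numbers fall in plain medium.

If coverage and purity are good but junctions are ragged, suspect the medium or immaturity. EGM-2 contains VEGF, which loosens junctions, so omit it for the last 24 to 48 hours, provided the cells stay attached. You can also try an extra week of culture off dox before seeding. As a quick test, give 250 µM 8-CPT-cAMP with 20 µM Ro 20-1724 for an hour. Rapid tightening shows the junctions can work, but keep this out of compound assays because it can mask protection.

For the next run, I'd compare current and enriched cells at both densities, withdrawing VEGF from half. Challenge with 1 U/mL thrombin in low serum without heparin, which promotes its inactivation, and measure over the first 30 minutes, since the response is transient. If there's still no window after two rounds, screen in your primary cells and confirm hits in these later.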